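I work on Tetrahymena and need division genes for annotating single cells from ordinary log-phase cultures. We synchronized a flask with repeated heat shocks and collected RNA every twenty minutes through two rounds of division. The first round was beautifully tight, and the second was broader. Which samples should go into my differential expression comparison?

Provisionally compare the samples preceding the second division with the growth interval between divisions. Transcripts can peak before cells split, and the first cycle after a shock may be abnormal. In cold-shocked Dictyostelium, centering on that tight first round can select growth genes and reverse the labels. Whether Tetrahymena behaves likewise needs checking. Cluster your log-phase cells independently, bin the time-course genes by peak time, and test marker overlap with each bin hypergeometrically, against genes measured in both datasets. Let those overlaps fix your windows, then keep genes peaking before division and significantly exceeding the growth reference.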